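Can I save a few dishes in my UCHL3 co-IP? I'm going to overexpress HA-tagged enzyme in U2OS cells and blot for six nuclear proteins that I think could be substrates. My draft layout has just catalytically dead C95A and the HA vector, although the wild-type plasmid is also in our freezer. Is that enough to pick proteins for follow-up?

**Accepted answer:** Thaw the wild-type plasmid. In your very system, wild-type UCHL3 brings down Ku80, which it deubiquitylates in vitro, while C95A brings down none that a blot detects. The cause is unresolved, and your six may behave differently, but your layout would miss a candidate like that.

Run wild type, C95A and vector together, and check that recovery of the two baits matches. Judge each bait against vector. Take every protein above background into a separate deubiquitylation assay, even if its C95A lane is blank.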